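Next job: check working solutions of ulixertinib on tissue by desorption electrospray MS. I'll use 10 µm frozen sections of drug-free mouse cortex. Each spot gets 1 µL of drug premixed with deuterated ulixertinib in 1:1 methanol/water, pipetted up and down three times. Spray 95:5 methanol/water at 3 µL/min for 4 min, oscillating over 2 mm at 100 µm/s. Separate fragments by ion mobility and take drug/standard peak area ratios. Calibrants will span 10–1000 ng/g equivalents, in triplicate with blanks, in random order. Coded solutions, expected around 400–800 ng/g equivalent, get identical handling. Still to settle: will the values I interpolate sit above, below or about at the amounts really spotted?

The spray wets the section, dissolves analyte and carries it to the inlet in secondary droplets. Absolute signal varies with extraction, ion suppression and how much material remains. The deuterated standard is premixed with the drug, so both enter the tissue together, dry in the same places, and extract and ionise almost identically. Their ratio cancels those variations.

Could four minutes of spraying shift that ratio? At 20 seconds per traverse, the spray makes about 12 passes, so some depletion is likely. To cause bias, though, it would have to remove one isotopic form preferentially, or leave so little signal that background dominates. Deuteration barely changes solubility, and 400–800 ng/g is 40–80 times the lowest calibrant. Calibrants also get the same four minutes on the same matrix, so any reproducible drift is built into the curve.

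The interpolated values should sit about at the amounts really spotted, with ordinary replicate scatter and no expected bias in either direction. Integrate both signals over the same window and run as planned.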